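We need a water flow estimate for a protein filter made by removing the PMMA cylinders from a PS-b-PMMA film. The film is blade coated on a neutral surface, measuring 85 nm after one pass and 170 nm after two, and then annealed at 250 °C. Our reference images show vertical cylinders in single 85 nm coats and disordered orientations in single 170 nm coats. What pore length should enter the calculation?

Pore length follows from how the film forms. Additive thickness suggests that the first coat survived. On heating, chains need only move locally to form domains, whereas mixing the coats requires longer journeys, which the new domains hinder. Each coat can therefore apparently order alone, selecting an orientation that survives long annealing.

It follows that the 85 nm reference is the better starting point, although the 170 nm reference matches your thickness. Predict two vertical arrays that register and fuse, giving L ≈ 170 nm. For n open pores per unit area, radius r, viscosity μ and pressure drop ΔP, the ideal flux is

J = nπr⁴ΔP/(8μL).

Borrowing winding paths and dead ends from the thick reference could underestimate flow.

Separate early ordering is inferred, and n depends on the cylinders actually joining. Quench one-pass and two-pass 170 nm films below the glass transition after about 5, 60, 300 and 1200 seconds to see whether differences persist. Infiltrate the PMMA with metal oxide, remove the polymer, and confirm in cross-section that cylinders span the film before quoting J.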